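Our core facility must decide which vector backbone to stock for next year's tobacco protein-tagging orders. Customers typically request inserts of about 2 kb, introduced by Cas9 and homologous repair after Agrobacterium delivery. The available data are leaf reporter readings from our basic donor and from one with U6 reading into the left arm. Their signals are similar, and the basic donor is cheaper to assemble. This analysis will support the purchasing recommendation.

A donor promoter's measured benefit belongs to its position and orientation. Our readings leave open a severalfold gain from the opposite end, while stocking the basic donor could leave orders unfilled.

Before recommending anything, we will compare promoterless, left-forward U6 and right-reverse U6 donors, with promoters outside the arms and guide sites around each module. Using identical nuclease and guides, we will normalize two-day activity from an intron-containing, in-frame reporter to the promoterless donor in three or more independent runs. We will stock the winner but recheck new targets, since generality across loci is uncertain.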